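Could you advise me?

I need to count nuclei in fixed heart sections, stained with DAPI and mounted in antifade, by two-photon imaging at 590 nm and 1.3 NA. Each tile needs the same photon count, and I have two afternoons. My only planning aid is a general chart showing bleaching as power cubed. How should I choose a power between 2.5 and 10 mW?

Phototoxicity is most people's first fear, but your cells are already fixed.

Consider instead whose behaviour that chart describes. Figures from one population make another seem to resemble it. Adult rat landmarks, for instance, put the reversal of cortical slow waves too shallow in pups, whose circuits are immature. Your chart assigns DAPI the steepness of other dyes, and would waste your afternoons on excessive averaging.

On present, slender evidence, DAPI prepared like yours bleaches with an exponent above 1 and no more than 2, while signal follows about 1.7. Tripling power should hasten fading 3–9 times rather than 27, with little change in bleaching per photon.

Try 2.5, 5, 7 and 10 mW on fresh fields, expecting some saturation above 7. Divide each initial fading rate by signal per frame, and use the fastest setting with a tolerable ratio.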